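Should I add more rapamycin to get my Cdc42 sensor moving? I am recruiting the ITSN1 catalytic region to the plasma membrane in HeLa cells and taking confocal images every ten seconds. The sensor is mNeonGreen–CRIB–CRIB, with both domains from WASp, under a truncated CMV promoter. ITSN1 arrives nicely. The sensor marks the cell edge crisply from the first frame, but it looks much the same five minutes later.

Change the sensor's layout first, since your recruitment already works. Directly repeated WASp CRIBs can occupy the membrane beforehand, probably leaving less room for a response, and a weak promoter does not cure this. Clone dimericTomato–CRIB and CRIB–mNeonGreen–CRIB. These formats partly relieve the resting localization while outperforming a single domain. The evidence against the tandem is qualitative and comes from one construct, so compare all three with free fluorescent protein in untreated cells. Drop those with pronounced edges, then stimulate dim cells and rank the rest by 100 × (1 − after/before), using background-subtracted cytosolic intensities.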